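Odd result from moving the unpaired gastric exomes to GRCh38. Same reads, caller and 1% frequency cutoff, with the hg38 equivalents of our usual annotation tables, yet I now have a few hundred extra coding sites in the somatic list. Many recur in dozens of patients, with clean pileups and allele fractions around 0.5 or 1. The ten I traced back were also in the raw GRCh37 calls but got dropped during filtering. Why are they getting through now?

These are almost certainly common germline variants whose frequency lookup now fails, with missing values passing as rare. Compare your ten sites' annotations between builds, noting which filter originally removed them.

1. Most likely, the hg38 table lacks them. The hg38 versions of gnomAD v2.1.1 and ExAC are liftovers and can miss very common alleles, for example where the reference allele changed. If native GRCh38 gnomAD lists them as common, reannotate with v4 exomes and genomes plus any local population panel, removing variants above your cutoff in any source.
2. If your table contains them but the annotation is blank, check allele matching, split multiallelic records and normalize against your alignment FASTA.
3. If the frequency is annotated correctly, check whether the filter reads a renamed column.

If a blacklist or panel of normals originally removed them, rebuild that for GRCh38. Keep missing frequencies distinct from zero. Afterward, check gnomAD quality flags on new removals and review remaining recurrent calls, protecting true hotspots.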